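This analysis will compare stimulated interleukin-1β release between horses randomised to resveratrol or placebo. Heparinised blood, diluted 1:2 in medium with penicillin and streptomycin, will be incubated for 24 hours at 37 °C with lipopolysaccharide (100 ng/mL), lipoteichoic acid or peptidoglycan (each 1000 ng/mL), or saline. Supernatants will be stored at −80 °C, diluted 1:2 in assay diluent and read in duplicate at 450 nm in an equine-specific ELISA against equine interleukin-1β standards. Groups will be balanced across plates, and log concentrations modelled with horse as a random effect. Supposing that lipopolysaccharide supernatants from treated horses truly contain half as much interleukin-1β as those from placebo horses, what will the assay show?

I'll start with what reaches the well. Blood is roughly 60 percent plasma, so after two twofold dilutions I have about 20 percent plasma, or roughly 10 to 15 mg/mL of protein. That could reduce recovery relative to standards in buffer. However, both groups have essentially the same matrix, and a proportional loss cancels. At 70 percent recovery, 1,000 and 500 pg/mL become 700 and 350. Resveratrol itself should be present only in traces and is washed away before colour development.

An additive signal, perhaps from antibodies bridging the assay reagents, would matter more. A background equal to a tenth of the placebo signal would shift the ratio from 0.50 to 0.55, and it would have to equal the whole placebo signal to shift it to 0.75. That might happen in an odd horse, but it is unlikely across a randomised group after strong stimulation, and the saline supernatants would reveal it.

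Next I wonder whether anything saturates. I would roughly expect hundreds to a few thousand pg/mL of interleukin-1β. At 1 ng/mL in the well, 100 µL contains about 6 femtomoles, against perhaps a hundred or more femtomoles of active capture sites. Antibody is therefore unlikely to run out. A strong responder could exceed the top standard, but that would be visible and would simply need further dilution. At the other end, 100 ng/mL lipopolysaccharide for 24 hours is a strong stimulus for horse blood, so half the usual response should remain measurable.

I expect the assay to show about half as much interleukin-1β in the treated horses' lipopolysaccharide supernatants, a difference of about −0.69 in natural logs or −0.30 in base ten. Absolute concentrations may be somewhat biased by the matrix, but the ratio should hold for readings within the standard curve.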